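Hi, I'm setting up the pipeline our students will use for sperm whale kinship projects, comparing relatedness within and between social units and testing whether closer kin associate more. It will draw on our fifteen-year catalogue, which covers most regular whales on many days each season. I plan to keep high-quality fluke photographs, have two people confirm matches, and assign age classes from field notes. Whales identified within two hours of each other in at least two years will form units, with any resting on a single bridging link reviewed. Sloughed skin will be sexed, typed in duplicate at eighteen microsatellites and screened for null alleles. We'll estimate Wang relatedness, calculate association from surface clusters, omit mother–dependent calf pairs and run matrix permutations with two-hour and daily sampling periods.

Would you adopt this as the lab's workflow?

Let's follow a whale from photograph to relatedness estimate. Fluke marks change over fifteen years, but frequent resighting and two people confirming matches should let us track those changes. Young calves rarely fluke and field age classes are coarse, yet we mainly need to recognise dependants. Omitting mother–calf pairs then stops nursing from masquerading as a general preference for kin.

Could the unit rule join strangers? It assumes that membership is stable, so more years simply mean better evidence. That seems safe in whales known for lasting bonds, with repeat sightings required. But links never expire, and two years out of fifteen is a low bar. Units that gradually merge, or matrilines often apart, can acquire many links, pass the bridge review and become one unit throughout the record. That risks diluting within-unit relatedness and making separate families look like a preference for kin among companions.

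I would treat the units as provisional and first examine daily half-weight associations year by year, taking modularity above roughly 0.3 as a sign of subdivision. Keep originally distinct units separate and date their merger. Where subsets merely fluctuate, label them within one unit and run the kinship tests both pooled and split.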